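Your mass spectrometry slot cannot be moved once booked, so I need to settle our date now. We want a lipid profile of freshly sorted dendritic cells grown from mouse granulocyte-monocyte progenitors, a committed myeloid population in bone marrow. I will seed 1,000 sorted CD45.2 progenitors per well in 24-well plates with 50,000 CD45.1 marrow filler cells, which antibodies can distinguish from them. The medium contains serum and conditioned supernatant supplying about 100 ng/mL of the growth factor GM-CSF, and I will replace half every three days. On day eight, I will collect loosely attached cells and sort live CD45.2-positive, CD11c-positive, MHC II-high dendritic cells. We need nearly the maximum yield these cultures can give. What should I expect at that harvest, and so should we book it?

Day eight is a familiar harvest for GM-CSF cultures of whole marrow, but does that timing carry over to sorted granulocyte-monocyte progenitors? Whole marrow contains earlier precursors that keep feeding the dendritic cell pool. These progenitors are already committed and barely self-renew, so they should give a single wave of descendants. But when would that wave arrive? Commitment restricts what a cell can become without fixing how long it takes. These cells might finish quickly, or pass through several dividing monocytic stages before becoming MHC II-high. The fillers would obscure either outcome by making dendritic cells on their own schedule.

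I can argue it both ways, so here I have to rely on what has been found experimentally. Dendritic cells from granulocyte-monocyte progenitors come slowly and peak after the second week. The familiar early harvest mostly captures descendants of monocyte-dendritic cell progenitors instead. Generous GM-CSF does not appear to shorten the wait. The evidence is narrow, and the exact day may vary with the medium.

Expect few CD45.2 dendritic cells on day eight, and do not book it. Aim for the third week, provisionally days 16 to 21, fixing the date after one pilot counting live, gated donor cells per well on days 7, 14, 17 and 21. I am fairly confident of the late peak, but less so of its precise position.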